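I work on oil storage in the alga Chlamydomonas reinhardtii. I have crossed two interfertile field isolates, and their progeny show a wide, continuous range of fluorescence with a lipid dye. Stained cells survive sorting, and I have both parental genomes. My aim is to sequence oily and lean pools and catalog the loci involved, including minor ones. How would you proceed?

Allele frequencies in sorted pools reflect the net effect of whole inherited blocks. After one meiosis those blocks are long, so an allele that raises oil content can be hidden by a neighbor that lowers it, even under repeated sorting. Breaking up the blocks should expose more loci and narrow their positions.

Mate your progeny randomly in bulk, isolate the zygospores, and germinate them. Repeat once, for three meioses altogether. Keep the populations large, and do not select on oil yet.

Then stain the haploids and collect both 5% tails of size-corrected fluorescence. Re-sort only if time remains after the crosses. Sequence the pools, along with samples from before and after a sort that ignores the dye. Keep the direction of allele frequency differences when calling peaks, and divide control peaks by experimental peaks to estimate the false discovery rate.

This advice comes from limited yeast work, with mixed results across labs. Map your present progeny alongside the new ones to see whether it helps in your alga.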